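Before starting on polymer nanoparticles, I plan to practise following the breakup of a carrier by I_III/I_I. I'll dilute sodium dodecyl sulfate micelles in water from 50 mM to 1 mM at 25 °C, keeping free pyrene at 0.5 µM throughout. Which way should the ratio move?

Excimers are the usual worry, but your pyrene is too dilute for them to matter much.

The prediction rests on where the probe starts, since breakup can only reveal a nonpolar environment if the probe was in one. Pyrene end labels in poly(ester amide) nanoparticles start at a water-like 0.61, possibly because their surroundings are polar. Degradation raises that to 0.67–0.69, sometimes with a partial retreat, so rates there are compared by time to the peak.

Your pyrene, though, is free to enter ordinary surfactant micelles, which are well established to be less polar than water. Expect the textbook fall. Read each dilution as usual, and the ratio should drop around the critical micelle concentration, about 8 mM, to the aqueous value of roughly 0.6.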